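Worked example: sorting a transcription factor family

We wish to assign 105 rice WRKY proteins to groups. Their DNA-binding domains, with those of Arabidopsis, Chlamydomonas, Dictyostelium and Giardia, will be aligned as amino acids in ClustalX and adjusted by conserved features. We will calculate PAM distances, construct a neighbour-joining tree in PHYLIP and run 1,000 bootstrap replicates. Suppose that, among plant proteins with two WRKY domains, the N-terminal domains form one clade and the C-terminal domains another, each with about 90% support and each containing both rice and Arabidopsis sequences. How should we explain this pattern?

If this tree were wrong despite good bootstraps, I would suspect a systematic bias, since resampling repeats the same alignment and method each time. Neighbour-joining can be misled by unequal rates, and about 60 residues give limited information. But to create this pattern falsely, independently duplicated domains would have to converge by position across many proteins in both species. That is far less likely than inheritance. Another algorithm might rearrange weak, deep branches, but probably not this split. Nucleotides would be a poorer guide, given saturated synonymous sites and rice's GC bias.

I also wonder whether manual adjustment could impose the grouping. The heptapeptide and zinc ligands anchor both domain types, however, leaving little freedom to manufacture so much signal.

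I would explain the pattern by an ancient origin of the two-domain arrangement, most simply an internal duplication, before monocots and eudicots separated. The two domains diverged and were inherited together through later gene duplications and speciation. A rice N-terminal domain is therefore closer to Arabidopsis N-terminal domains than to the C-terminal domain in its own protein. These proteins belong together as group I, although any earlier dating depends on where the algal and non-plant domains fall.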